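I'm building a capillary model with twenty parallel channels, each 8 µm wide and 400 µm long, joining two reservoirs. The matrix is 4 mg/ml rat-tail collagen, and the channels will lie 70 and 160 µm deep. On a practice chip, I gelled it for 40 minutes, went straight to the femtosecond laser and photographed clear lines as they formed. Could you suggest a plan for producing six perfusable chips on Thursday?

Cast on Wednesday, including a spare for calibration, and keep the set gels hydrated for about 24 hours. At 40 minutes, collagen looks solid but tends to close behind the collapsing laser bubble. Your practice photographs cannot show whether any lumen outlasted the gas.

Before casting, anchor the gel by treating the glass and PDMS with aminosilane, then glutaraldehyde. On Thursday, start the spare at 800 nm and 1.2–1.4 W with a 40×, 0.8 NA water objective. Vary scan speed until cavitation leaves 8 µm lumens, remembering that halving the speed doubles the dose. Calibrate 70 and 160 µm separately, because deeper channels come out narrower.

Judge every chip, including the spare, only after its bubbles vanish, allowing up to two hours. Accept channels that have open cross-sections in confocal reflectance and carry 0.5 µm fluorescent beads between the reservoirs before any cells go in.

A day is a working interval with only qualitative support. If you later want a faster turnaround, apply those same checks to gels of several ages.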